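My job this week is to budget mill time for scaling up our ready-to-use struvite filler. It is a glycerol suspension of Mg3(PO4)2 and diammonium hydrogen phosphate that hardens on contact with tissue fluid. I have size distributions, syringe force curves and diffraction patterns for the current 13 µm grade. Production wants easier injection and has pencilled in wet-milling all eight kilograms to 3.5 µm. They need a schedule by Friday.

Before costing this, I need to ask what that powder would form. Water has to enter our paste from outside, and fines apparently hinder it, even in small portions. Milling everything could swap nearly all our struvite for dittmarite, which needs less water, without improving conversion or injection. I will budget for wet-milling only two kilograms and blending them with six left coarse, which should ease flow through better packing. The evidence is narrow, so I will check plateau force and cured phases on a pilot batch, then trim the fines if handling allows.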